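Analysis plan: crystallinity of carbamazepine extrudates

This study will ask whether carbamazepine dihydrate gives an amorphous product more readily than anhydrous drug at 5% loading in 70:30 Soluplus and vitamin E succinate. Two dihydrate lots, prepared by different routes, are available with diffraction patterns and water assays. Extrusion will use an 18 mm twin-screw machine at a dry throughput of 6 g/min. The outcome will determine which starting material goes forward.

The comparison will use downstream addition to a cooled melt. Preblending could conceal a real advantage, because the dihydrate can lose water, become disordered and recrystallize before the carrier is able to dissolve it.

Each lot will first be screened by calorimetry for an exotherm after dehydration, since matching diffraction patterns do not guarantee matching behavior. Qualifying lots will be stored fully hydrated.

The carrier alone will pass through two kneading blocks at 140 °C. The drug port and everything beyond it will be set to 60 °C. Drug will enter immediately before a 90° kneading block, with the screws at 200 rpm, at a rate of 6 × 0.05 / (1 − water fraction) g/min. A run will count only if the measured melt temperature lies within that lot's dehydration range and below recrystallization. Anhydrous controls will receive identical treatment.

The primary outcome will be crystals visible by polarized light microscopy, as diffraction can overlook traces. Residual crystals will prompt stronger mixing before any temperature increase. Conclusions will not extend to higher loadings, other carriers or shelf life.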